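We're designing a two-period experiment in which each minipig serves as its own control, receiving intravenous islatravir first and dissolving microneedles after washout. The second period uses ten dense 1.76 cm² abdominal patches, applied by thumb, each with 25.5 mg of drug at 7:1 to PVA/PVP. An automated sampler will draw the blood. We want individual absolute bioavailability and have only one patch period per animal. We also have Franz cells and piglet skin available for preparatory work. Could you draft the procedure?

Most people would start with the Franz cells, see about a third of the load delivered in a day, and schedule 24 hours of wear. That would waste your only patch period. On living minipigs, these tips of mostly poorly soluble drug can take two days or more to dissolve. Removing them after one takes away most of the dose, under 1% gets into the circulation, and plasma drug drops out of detection. Having each animal as its own control cannot rescue that.

Scarce water in the skin and partial insertion are both candidate explanations that await testing. Wearing these patches for 48 hours does work, so build the experiment around it.

1. Give the intravenous dose and obtain each animal's full plasma curve. After washout, take a baseline sample to confirm that the drug has cleared.

2. Assay unworn patches from the dosing batch to verify the load, nominally 255 mg per animal.

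3. Thumb-press the ten patches onto the abdomen, cover them, and leave them for the full 48 hours. Check that the dressings stay secure without lifting the arrays.

4. Program the sampler to collect during wear and after removal. Drug stays detectable for at least five days, so include later samples to capture the tail.

5. At removal, inspect the tips, most of which should have dissolved. Assay the used patches, dressings and skin wipes, expecting around 40% of the load in the patches.

6. Find the area under each plasma curve, or AUC, and calculate F = (patch AUC × intravenous dose) ÷ (intravenous AUC × total patch load). Use load minus recovered drug only as an upper limit on absorption.

7. Report F for every animal, since values from about 5% to 60% are to be expected.

Two days is not necessarily the best possible duration, and a different patch or applicator would need its own live check. For the patches you describe, write 48 hours of covered wear into period two.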